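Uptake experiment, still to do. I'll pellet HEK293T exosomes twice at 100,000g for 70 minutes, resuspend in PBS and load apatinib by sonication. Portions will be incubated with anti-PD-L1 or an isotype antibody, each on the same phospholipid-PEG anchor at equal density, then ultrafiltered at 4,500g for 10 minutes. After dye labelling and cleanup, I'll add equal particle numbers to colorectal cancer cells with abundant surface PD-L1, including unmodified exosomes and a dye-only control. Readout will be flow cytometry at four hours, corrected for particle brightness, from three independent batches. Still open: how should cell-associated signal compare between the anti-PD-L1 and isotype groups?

Your key comparison is well matched, because both preparations share the loading, anchor, antibody density and labelling, and differ in whether they recognize PD-L1. Sonication and lipid insertion could rupture or reshape some vesicles, but that would have to affect the two antibody groups differently, or destroy most of the particles, to change the answer. Neither is likely under ordinary loading conditions. You sonicate before splitting the material, then match particle numbers and correct for brightness. Any effect of insertion or PEG shielding mainly bears on the comparison with unmodified exosomes, provided those are also sonicated and loaded.

I would give a little more thought to unincorporated antibody. Common ultrafiltration membranes retain IgG and its lipid micelles, so leftovers could compete for PD-L1, or carry dye that your dye-only control would miss. To erase the difference, they would need to occupy most of an abundant receptor throughout the incubation and outcompete multivalent vesicles. Unless you carry over a large excess, I would expect a smaller advantage at worst. Using size-exclusion chromatography for your dye cleanup would reduce both problems, and an antibody-anchor sample without exosomes would reveal any labelled micelles.

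You should expect higher cell-associated signal with anti-PD-L1 than with the isotype, because receptor binding adds capture and retention to the background uptake that both groups share. The isotype signal should still exceed dye alone, and may be similar to or below that of unmodified exosomes. The size of the gain will depend on antibody activity and dose, so I wouldn't predict a particular fold change. Pre-blocking the cells with excess free anti-PD-L1 should bring the signal towards the isotype level. At four hours, flow cytometry will count both surface-bound and internalized material, so describe the result as increased PD-L1-directed cell association.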